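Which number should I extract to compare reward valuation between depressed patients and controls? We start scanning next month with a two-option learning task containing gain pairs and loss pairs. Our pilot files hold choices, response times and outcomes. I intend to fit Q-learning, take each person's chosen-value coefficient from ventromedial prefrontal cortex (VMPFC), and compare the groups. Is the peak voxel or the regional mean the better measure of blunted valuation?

Use the mean from an independently defined mask, but change the task first. Chosen value (Qc) rises together with confidence in the choice, and VMPFC activity tracks confidence as well. With confidence unmeasured, a group difference in its neural signal could pass for blunted valuation. Your logs cannot recover it, since equally accurate choices can be made with different confidence.

1. Add a rating after every choice, before feedback. This matters most. Ask for the probability, from 50% to 100%, that the better option was picked, and record a randomised cursor start.
2. Reward honesty on randomly selected trials. Draw r between 50% and 100%. If the rating is at least r, pay a bonus for a correct choice. Otherwise, pay it with probability r.
3. Display the options for 1.5–3.5 seconds and reveal the button mapping after a jittered delay, to separate evaluation from movement.
4. Compare basic Q-learning with versions using context-relative outcomes and separate rates for confirming and disconfirming feedback. The winner should reproduce both groups' learning curves.
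5. Model cue, response, rating and feedback, modulating the last three by response side, cursor displacement and prediction error. Establish the conventional cue effect using Qc, unchosen value (Qu) and any context value.
6. Now let Qc and confidence modulate a single cue regressor pooled over gains and losses, without serial orthogonalisation. Z-score both within participant and run. Scaling within condition would erase people's greater confidence when seeking gains.
7. Test both coefficients against zero, compare them with a paired t-test, and carry both into your group comparison.
8. Inspect the predictors' correlation, refit by condition, and see whether activity follows |Qc − Qu| and the previous rating, which also predict confidence.

Describe a deficit as valuation beyond confidence only if it holds for Qc in the joint model. A null won't prove value coding absent, as ratings may capture internal value better than your model does.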